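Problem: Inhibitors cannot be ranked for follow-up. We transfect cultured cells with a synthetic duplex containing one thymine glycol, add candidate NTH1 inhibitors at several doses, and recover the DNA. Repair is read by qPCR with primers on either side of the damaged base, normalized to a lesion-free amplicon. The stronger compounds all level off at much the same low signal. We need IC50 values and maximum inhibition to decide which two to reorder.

Before fitting curves, run damaged substrate that has never entered cells. If it matches your plateau, you have reached the assay's floor. Polymerase sometimes copies through thymine glycol, so flanking primers make unrepaired DNA look several percent repaired.

Redesign the primer that binds the damaged strand so that it covers the lesion and ends one nucleotide beyond it, with its penultimate base an A facing the glycol. Use non-proofreading Taq. This primer extends poorly on unrepaired molecules, delaying them by roughly five or six cycles. A proofreading mix leaves only about one.

The best endpoint may depend on sequence, so screen −1 through +2 on pure damaged and undamaged templates, counting the lesion as 0. If the floor remains too high, add ten touchdown cycles from 64 to 60 °C before thirty at 60 °C.

Rerun the samples. Take ΔCt = Ct(test) − Ct(reference), subtract the undamaged control's ΔCt, and calculate f = 2^(−ΔΔCt). Fit your curves to (f − b)/(1 − b), where b is f for untreated damaged substrate, once known mixtures confirm that low repair levels are distinguishable.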